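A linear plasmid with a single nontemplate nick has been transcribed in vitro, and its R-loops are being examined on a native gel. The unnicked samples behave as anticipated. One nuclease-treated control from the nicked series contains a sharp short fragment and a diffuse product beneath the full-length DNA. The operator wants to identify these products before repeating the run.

The usual approach treats RNase H plus S1 as a negative control and blames any cutting on bad enzyme. This assumes that the DNA strands reunite. A nicked strand can instead fold on itself, so RNA removal exposes a template gap that S1 severs.

**Check the sizes.** For length L, a nick n from the upstream end and a hybrid of length h, gap cleavage gives a band at n and a smear near L − n − h. Allow roughly 100–200 nucleotides for h.

**Check the requirements.** Confirm thorough nicking and set S1 low enough to spare nicked, untranscribed DNA. Repeat with neither enzyme, each singly and both simultaneously, including unnicked and untranscribed samples. Strong products should require the nick, transcription and both enzymes. Delaying S1 may weaken them.

**Check digestion independently.** Loss of the S9.6 supershift shows that RNase H worked, even when structure persists.

Support for this explanation is limited to one GC-skewed region. Predict your flap's folding, since an unstructured flap may just reanneal.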